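A confocal focus is about two micrometres deep, and a cell membrane only about ten nanometres thick. Aim at fluorescent surface receptors, and you also record receptors travelling inside the cell. Unless your analysis separates them, they join the surface count.

Now picture a chemist extracting algae to measure internal selenite. Rinsing with plain saline leaves some on their exteriors, and it all ends up labelled intracellular. Each instrument collects from both sides of the boundary that matters.

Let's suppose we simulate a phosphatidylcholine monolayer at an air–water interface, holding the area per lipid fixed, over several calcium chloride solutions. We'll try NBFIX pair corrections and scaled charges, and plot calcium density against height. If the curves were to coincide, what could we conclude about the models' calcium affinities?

Notice that we'd be reading attachment from a measurement that also admits neighbours, which pads the total. Our internal receptors, our clinging selenite, are hydrated ions at headgroup height. We could claim similar accumulation, but equal affinity might be badly wrong.

In phosphatidylcholine bilayers, NBFIX hinders direct contact and binds much less calcium despite similar profiles. Suspect that in the monolayer, and test it. Thinner slices won't help, because both populations occupy the same height. Count ions within 0.325 nm of any phosphate or carbonyl oxygen, divide by the number of lipids, and compare at matching bulk concentrations. For films with phosphatidylserine, add carboxylate oxygens, and drop any expectation that NBFIX must come lower.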